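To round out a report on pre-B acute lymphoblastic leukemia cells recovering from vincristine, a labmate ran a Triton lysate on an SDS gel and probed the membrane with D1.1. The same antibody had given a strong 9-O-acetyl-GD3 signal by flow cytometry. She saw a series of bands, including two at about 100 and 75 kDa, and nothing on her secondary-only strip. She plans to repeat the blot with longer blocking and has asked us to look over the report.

These bands are expected, and she should identify them before trying to block them away. D1.1 binds a sugar epitope and detects many proteins in this type of leukemia. Running and transferring a gel does not strip all 9-O-acetyl groups from protein-bound sialic acid. Her 100 kDa band is probably sialylated nucleolin, although that assignment is indirect for D1.1 and derives chiefly from one cell line.

The most important correction concerns her flow result. She should call it D1.1 reactivity, since the ganglioside's share is unknown. Demonstrating the lipid takes an extract made without base treatment, followed by mass spectrometry or thin-layer immuno-overlay.

To identify the upper band, she should immunoprecipitate nucleolin and probe it with D1.1. She also should not assume that every band is O-acetylated. She can treat replicate strips with active 9-O-acetylesterase, inactive enzyme or buffer, then apply an esterase-inactive hemagglutinin-esterase Fc probe. Signal lost only with active enzyme indicates O-acetylation. A second set probed with D1.1 will test whether the antibody needs that modification, which remains unsettled.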